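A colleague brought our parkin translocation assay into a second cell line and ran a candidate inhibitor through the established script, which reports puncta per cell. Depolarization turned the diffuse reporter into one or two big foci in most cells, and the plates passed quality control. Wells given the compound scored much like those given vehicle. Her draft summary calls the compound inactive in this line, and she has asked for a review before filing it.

Reanalyze the saved images for relative intensity and total punctum area before calling this compound inactive. A large focus can lose much of its parkin and remain one object. Passing quality control shows that the script detects the jump from no foci to some, which leaves its sensitivity to partial inhibition untested.

First make sure the size filter keeps the biggest foci. In every cell, add up the punctum areas and divide mean punctum fluorescence by the mean of the rest of the cytoplasm. Give cells lacking foci an area of zero, leave their ratio undefined, and state how common they are. Commit to these readouts on the strength of the control images, before looking at treatment statistics, and show counts alongside them for each independent plate.

If both measures fall while counts hold steady, the data support reduced recruitment at the time sampled. Check cell numbers for toxicity and the mitochondrial channel for altered clustering, which can also change area. Until then, the summary should say that the question is open.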